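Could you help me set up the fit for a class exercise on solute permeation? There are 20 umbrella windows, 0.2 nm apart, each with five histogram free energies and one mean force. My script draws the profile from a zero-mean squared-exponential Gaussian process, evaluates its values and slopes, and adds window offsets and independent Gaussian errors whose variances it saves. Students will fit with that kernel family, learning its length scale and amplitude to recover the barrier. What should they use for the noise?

Most people would first put the saved variances on the covariance diagonal, and here that is correct.

Fixed noise causes trouble when residuals contain more than sampling error. With molecular dynamics data, kernel mismatch, numerical error and unmodeled correlations can drive a learned length scale downward, which is the reason to infer separate histogram and force noise levels. Your profile comes from the very kernel family being fitted, and its errors are independent with known variances. There is nothing left for extra noise to absorb, so proceed with the ordinary fit.

1. Collect the values and slopes in y, checking that the forces carry the sign of the free energy derivative.
2. Construct their joint covariance K using k = w² exp[−(x−x′)²/(2ℓ²)]. Differentiate once for value–slope entries, and once in each argument for slope–slope entries.
3. Form C = K + D, where the diagonal matrix D holds the saved variances. Add tiny jitter for stability.
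4. Account for the offsets through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Each column of H has ones for one window's histogram values and zeros elsewhere.
5. Choose broad normal priors for ln ℓ and ln w, and add their log densities to ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].
6. Sample those two parameters with four dispersed No-U-Turn chains, using 500 warmup steps and 1,000 draws. Accept the run when R̂ is under 1.01 and effective sample sizes exceed 200.
7. Report the mean predicted profile. For its uncertainty, add the covariance of the conditional means to the mean conditional covariance.

Finally, have the students overlay the generating curve, aligned to the same reference point, and compare barriers. They can also remove some windows and watch the band widen.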